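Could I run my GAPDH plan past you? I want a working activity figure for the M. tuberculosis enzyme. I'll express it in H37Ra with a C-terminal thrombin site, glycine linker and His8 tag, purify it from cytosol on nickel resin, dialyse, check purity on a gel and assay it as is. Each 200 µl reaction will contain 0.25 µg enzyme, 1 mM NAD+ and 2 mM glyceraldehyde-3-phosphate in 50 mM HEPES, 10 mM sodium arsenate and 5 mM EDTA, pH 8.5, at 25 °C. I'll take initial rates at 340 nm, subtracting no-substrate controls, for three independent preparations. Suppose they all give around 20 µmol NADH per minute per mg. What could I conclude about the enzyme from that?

You could conclude that you have reproducibly active M. tuberculosis GAPDH, with a working specific activity of about 20 U/mg under those conditions. With subunits of roughly 37 kDa, that is about 12 turnovers per second per subunit.

Let me check that the numbers suit the assay. Your 0.25 µg would make 5 nmol of NADH per minute, which in 200 µl is 25 µM per minute, or about 0.16 absorbance units per minute over a 1 cm path. That is easy to measure and consumes only 2.5% of the NAD+ in the first minute, so initial rates are within reach. Arsenate makes the product break down spontaneously, which keeps the reaction running forward, and your blanks remove any substrate-independent drift.

I did wonder whether leaving the tag on the C-terminus could hold the activity down. It would have to obstruct the active site or disturb the tetramer. But GAPDH's C-terminal helix ends at the protein surface, away from the catalytic cysteine, and you have a flexible linker beyond it. A badly folded or unassembled enzyme would also hardly give this rate, which is a respectable one for a bacterial GAPDH, in three separate preparations. Any small tag effect won't matter for a working figure, so I wouldn't move or cleave it.

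Report the mean and spread as the activity of the C-terminally His8-tagged enzyme at pH 8.5 and 25 °C, with your substrate concentrations.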